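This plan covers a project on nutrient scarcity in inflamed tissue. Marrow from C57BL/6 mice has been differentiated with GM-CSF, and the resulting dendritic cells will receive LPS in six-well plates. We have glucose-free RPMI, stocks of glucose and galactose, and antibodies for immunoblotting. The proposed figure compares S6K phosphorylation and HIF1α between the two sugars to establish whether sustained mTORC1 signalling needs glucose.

A pS6K band reports mTORC1 activity, which falls when energy shortage activates AMPK. Activated dendritic cells are vulnerable to glucose shortage because their own nitric oxide blocks respiration. In galactose, however, they stop making nitric oxide, respiration rises and AMPK stays off. The proposed figure could thus show steady pS6K even though mTORC1 responds strongly to glucose withdrawal.

The main comparison will instead use 10, 5, 2, 1 and 0 mM glucose, with no other sugar added. Cells will spend 8 hours with LPS in normal medium, since early activation needs glycolysis. They will then be washed, given test media with dialysed serum, and lysed about 20 hours later.

We will blot pACC as the AMPK marker, alongside pS6K, pS6 and HIF1α. A 20 nM rapamycin lane will show mTORC1 inhibition. We will infer glucose dependence if pS6K and pS6 decline while pACC rises in viable cultures.

Galactose at 10 mM will remain a secondary condition that restricts glycolysis while preserving energy. HIF1α loss there will not count as mTORC1 inhibition, because HIF1α has a separate glucose requirement.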